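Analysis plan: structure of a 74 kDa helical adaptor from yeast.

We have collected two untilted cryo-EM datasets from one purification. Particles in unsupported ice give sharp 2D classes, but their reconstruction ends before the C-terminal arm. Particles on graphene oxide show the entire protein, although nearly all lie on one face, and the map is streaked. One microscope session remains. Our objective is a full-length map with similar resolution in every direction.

Before tilting, we will search the full unsupported stack, rejects included, because its map reflects only the majority and may conceal intact particles. We will remove the dominant armless classes and repeat 2D classification with more classes until no new complete views appear. Even small classes showing the arm and secondary structure will be kept. We will select in 2D, since limited evidence suggests 3D classification separates these populations less accurately. Views complementing the graphene oxide set will be merged with it. If recovery cannot supply them, we will test a 30–35° tilt, accepting some signal loss.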